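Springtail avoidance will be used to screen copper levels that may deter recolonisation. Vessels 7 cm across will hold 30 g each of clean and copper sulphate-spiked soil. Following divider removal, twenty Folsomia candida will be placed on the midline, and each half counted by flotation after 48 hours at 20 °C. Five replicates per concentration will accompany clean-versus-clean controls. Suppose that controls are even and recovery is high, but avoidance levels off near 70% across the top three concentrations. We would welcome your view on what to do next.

Let's start with what flotation measures, which is where recoverable animals ended up after 48 hours. With the usual net avoidance formula, 70% means about 17 animals on the clean side and three on the spiked side. Our plateau therefore rests on just a few stragglers per vessel.

Could midline release determine that split? Each half is only 3.5 cm deep from the boundary, and springtails can cross that distance many times in two days. Starting position should wash out unless copper quickly immobilises them. High recovery argues against substantial mortality, and we can check that the floated animals move normally. A few animals wandering or responding weakly is the likelier explanation for the ceiling.

Now suppose that they did not respond to copper at all. Copper sulphate also adds salt and lowers pH, and our clean-versus-clean controls cannot reveal either effect. To explain the result, those changes alone would have to drive most animals across. That is unlikely at a few hundred mg Cu/kg, though more credible at thousands. With no repellent effect of any kind, we would see an even split.

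We can treat this as real avoidance that has reached its practical maximum. Next we should add concentrations on the rising part of the curve and fit the upper limit freely, stating whether our threshold means 50% net avoidance or half of the maximum. Measuring pH and conductivity, with a matched sulphate control if they shift appreciably, will settle attribution. Higher doses or different release points would add little. The threshold will apply to freshly spiked soil, since aged copper is usually less available.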